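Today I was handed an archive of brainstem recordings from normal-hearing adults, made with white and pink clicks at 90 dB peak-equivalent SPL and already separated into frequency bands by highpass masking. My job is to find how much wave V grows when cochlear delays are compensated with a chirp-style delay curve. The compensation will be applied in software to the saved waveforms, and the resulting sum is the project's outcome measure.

The usual approach is to shift the bands and add them, and its flaw is that it misses any change in their size. That matters when a loud chirp is actually played: basal responses shrink, especially with pink spectra, probably because on- and off-frequency drives become staggered.

Here, though, listeners hear only clicks, and shifting saved waveforms cannot alter cochlear excitation. I'll go ahead, advancing each band by 4.54 × f^(−0.436) ms, with its centre frequency f in kHz, and summing. For each spectrum, I'll report wave V's percentage increase over the unshifted sum as the gain from offline alignment.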